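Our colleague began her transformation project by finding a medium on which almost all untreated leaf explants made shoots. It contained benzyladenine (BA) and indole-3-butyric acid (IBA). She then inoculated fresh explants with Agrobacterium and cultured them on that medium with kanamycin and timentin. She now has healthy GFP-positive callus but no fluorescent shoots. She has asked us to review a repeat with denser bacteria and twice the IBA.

Neither change is the best next move. Her callus shows that cells were transformed, while her medium has proved itself only on tissue that faced neither infection nor selection. Hormone needs can differ under those conditions, for unknown reasons, and one auxin may fail across a dose range where a close relative works.

We recommend comparing indole-3-acetic acid (IAA) with IBA on inoculated explants under kanamycin. She should run each from 0.1 to 0.5 mg/L in increments of 0.1, against 1.5 to 3.0 mg/L BA in increments of 0.5. Simply doubling a dose could jump over the useful range. Every explant should stay with its combination from preculture through shoot formation, and a few should receive her original medium.

Successes will be rare, so about 150 explants per treatment, across four or more plates and separate infections, is sensible for catching a 2% rate. The winner is the medium with the most independent fluorescent shoots per inoculated explant. She should count confirmed plants separately, because most shoots may be lost before rooting.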